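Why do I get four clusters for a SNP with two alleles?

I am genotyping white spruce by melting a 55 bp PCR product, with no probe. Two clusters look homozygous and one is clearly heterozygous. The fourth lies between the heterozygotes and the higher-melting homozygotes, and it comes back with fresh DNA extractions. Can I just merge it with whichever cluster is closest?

Don't merge it, because you could be labelling heterozygotes as homozygotes. Those trees may carry another variant under a primer. The chromosome that matches perfectly gets a head start, dragging the curve toward its own homozygote.

Sequence around 500 bp with primers flanking your amplicon, using a fourth-cluster tree, a normal heterozygote and a homozygote. Inspect both binding sites right out to their 5' ends. Mismatches there still allow extension but can bias amplification, though evidence on this is limited. If you find a variant, choose another marker or redesign and validate afresh.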